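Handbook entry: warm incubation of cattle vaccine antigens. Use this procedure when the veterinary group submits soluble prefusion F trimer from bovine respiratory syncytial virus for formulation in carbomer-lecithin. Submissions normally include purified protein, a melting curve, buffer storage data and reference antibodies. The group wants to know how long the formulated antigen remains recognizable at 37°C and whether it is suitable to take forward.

Plan for early, complete loss. Roughly 20% carbomer-lecithin can leave unfixed, thermostable HIV Env with no detectable binding within three days, compared with about half after a week in saponin complexes. That knowledge comes from a few Env trimers, so F must be tested directly.

1. Incubate the actual formulation beside a buffer control, sampling at 0, 2, 6, 12, 24, 48 and 72 hours. Weekly sampling could miss the entire decline. Dilute late samples as little as practical, and expect that they may read as background.

2. Measure a quaternary-specific antibody, one recognizing both monomer and trimer, and one specific for open forms. Include all three because monomer epitopes may disappear as quickly as quaternary ones.

3. For the first two, calculate retention as 100 × response at time t / untreated starting response, within the linear range. Report open-form binding directly. Never normalize one conformational antibody to another, as shared losses cancel.

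4. Run native gels at each time. The trimer can smear and vanish while open-form binding stays negative.

5. If decay is too fast, change adjuvant or cross-link. Start with 0.5 mg/mL protein and 5 mM glutaraldehyde for five minutes at room temperature, then quench with 50 mM glycine, pH 7.5. Titrate the fixative against the antibody panel, because fixation can itself reduce apex binding.

6. Remove open forms by antibody affinity and repurify by size exclusion, so that misfolded protein and aggregates do not enter the next test.

7. Repeat the incubation with fixed and unfixed protein together, extending it to a week. Melting temperature cannot substitute, since a fixed trimer can outlast an unfixed one that melts higher. Retained binding by fixed protein also argues against simple assay interference.

8. State the adjuvant dose, assay and detection limit in the report, as each can affect the result. Rapid decay in a tube does not prove that the vaccine will fail in cattle.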